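To remove a fly larva's salivary glands, you switch on a death gene with a driver catalogued as gland-specific. With several such drivers, every larva dies, although larvae can live without the glands. The drivers probably act in vital organs as well. A tool named for one cell type selects whatever shares the relevant property, whether or not the catalogue lists it.

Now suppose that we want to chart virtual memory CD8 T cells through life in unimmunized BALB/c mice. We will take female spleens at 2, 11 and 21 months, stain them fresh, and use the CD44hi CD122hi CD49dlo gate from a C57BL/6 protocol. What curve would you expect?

Our gate is the driver, and we're taking its catalogue description on trust. Who else might it select? In C57BL/6 spleen, it can include a substantial population of Ly49+ regulatory CD8 cells. Those peak in middle age and then decline, while virtual memory cells go on accumulating. If BALB/c behaves likewise, you'll see an exaggerated early rise followed by flattening, and might conclude that accumulation stops.

That is only a suspicion. Laboratories don't all agree, and Ly49 receptors differ among strains. So begin by checking which Ly49 antibodies work in BALB/c, with NK cells as your positive reference and naive CD8 cells as your negative. Ask whether they pick out a subset of the gate rich in Helios, a transcription factor of these regulatory cells. If they do, split the gate in every mouse, and draw your virtual memory curve from the Ly49− cells alone.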